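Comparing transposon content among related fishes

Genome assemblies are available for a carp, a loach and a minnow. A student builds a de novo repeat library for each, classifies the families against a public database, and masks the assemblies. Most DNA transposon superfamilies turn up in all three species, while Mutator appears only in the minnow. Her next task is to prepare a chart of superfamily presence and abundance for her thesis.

Before counting a family, establish that its consensus encodes the catalytic domain of the superfamily it is named for. Masking software simply repeats library names, and a de novo library can inherit mistakes from the database used to classify it. One wrong name could account for the minnow's whole Mutator column, and neither tighter thresholds nor fragment merging would reveal it.

To make the check, collect the consensuses behind the hits and translate them in six frames. Compare the products with a trusted transposase panel that spans Mutator-like elements (MULEs) and other superfamilies, notably hAT and P, and omits the entries being judged. Then profile-align candidates to a curated DDE domain alignment. Look for all three catalytic residues in register, together with their flanking conserved blocks. A maximum-likelihood tree helps to place ambiguous sequences that align, but unalignable ones must stay out of it. To show that the test is sensitive enough, withhold some divergent, established MULEs from the panel and see that they pass.

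Next, consider structure, which can only support an assignment. Target site duplications of 8–11 bp are typical of MULEs, whereas terminal inverted repeats range from none to hundreds of bases. A zinc finger does not settle membership. A family without a recognisable transposase qualifies only through termini and duplications shared with a validated family.

Then search all three assemblies by tBLASTn, with a query from each known clade, and put any new families through the same examination. Give the minnow-only pattern a second look, bearing in mind that horizontal transfer can produce a real one.

Finally, chart insertions from validated families, with unconfirmed hits shown apart. Where no family qualifies, the cell reads "none confirmed" and the raw number goes in a footnote. Mutator counts that could not be checked read "unverified". Neither means absent, since old or nonautonomous elements can lack the domain. Evidence for true vertebrate MULEs is inconclusive, and these doubts supply no error rate for other superfamilies.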